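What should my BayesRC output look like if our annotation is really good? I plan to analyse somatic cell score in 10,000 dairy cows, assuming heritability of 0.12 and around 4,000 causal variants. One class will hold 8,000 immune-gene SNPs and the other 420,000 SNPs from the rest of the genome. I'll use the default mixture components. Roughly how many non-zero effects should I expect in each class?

Best answer: The difficulty in forecasting this is that you're sorting barely detectable signals between a short list and an enormous one whose members are correlated with it. A model that can't identify the source spreads its bets over plausible alternatives, and the longer list supplies many of them.

In cattle, linkage disequilibrium extends far enough for many outside SNPs to mimic an immune-gene variant, and low heritability makes small effects harder still to locate. Expect any resulting error to make your annotation look less enriched than it is. You might reject an excellent list because most effects fall elsewhere.

The size of that error can't be read off your description. With all 4,000 causal variants inside an annotation, BayesRC may fit only a couple of hundred effects outside. It may instead fit 2,000 to 3,000 there, nearly all tiny, and leave a thousand or fewer inside. Why cattle simulations differ so much is unknown. Thousands outside could therefore mean leakage, missed variants or both.

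Build your own expectation by simulating traits on those 10,000 cows, at heritability 0.12 and with your actual classes. Draw all causal variants from the immune class, then put, say, 25%, 50% and 75% outside. Fit replicates and tabulate mean counts by class and component. When the real table arrives, report every scenario that reproduces it.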